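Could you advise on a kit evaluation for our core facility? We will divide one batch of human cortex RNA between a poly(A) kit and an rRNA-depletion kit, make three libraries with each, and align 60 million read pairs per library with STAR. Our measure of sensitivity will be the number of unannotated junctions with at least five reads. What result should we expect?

Your measure rewards discoveries, while one kit delivers more of the material that is easily misread. Wherever similar sequences lie close together, a matching algorithm may fit a read better across two of them than within its true source. A single differing base can be enough, and the resulting gap looks like a finding.

Depletion retains repeat-rich intronic RNA that poly(A) selection largely leaves behind. Expect it to look more sensitive, partly for junctions that no molecule ever contained.

These are introns that STAR invents between repeat copies. In cortex, expect roughly 7% of spliced alignments to be suspect with depletion, against about 1% with poly(A). Those figures don't tell you what share of distinct novel junctions is false. Requiring five reads, a canonical motif or agreement among libraries won't clear them out.

Before scoring the kits, screen all six libraries with EASTR for similarity between splice-site flanks and for genomic copy number. Remove the alignments it flags, then give users both the flagged fraction and the filtered junction count for each kit.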